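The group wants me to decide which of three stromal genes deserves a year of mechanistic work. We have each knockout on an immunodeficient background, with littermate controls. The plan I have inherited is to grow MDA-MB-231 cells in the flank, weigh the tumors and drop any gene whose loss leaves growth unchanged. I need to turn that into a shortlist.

A host gene can affect breast tumor growth at one site while showing nothing detectable at another. Integrin α11 loss in SCID mice reduces this line's growth in the fat pad without a detectable subcutaneous effect, so our screen could discard just the sort of gene we want. Moving everything to the fat pad would leave another blind spot, since Rag1-null strain differences are detectable only in the flank.

I don't know which pattern, if either, our three genes follow. Each knockout and its controls therefore need flank and fourth fat pad groups, in different mice. That means budgeting for twice the groups.

I'll use females of the same age and one cell preparation, with dose, duration, implantation procedure and pain relief held constant. At collection I'll confirm where each tumor sits and weigh it. For every gene, I'll estimate the knockout-to-control ratio at each site, with confidence intervals, and test the genotype-by-site interaction.

A flank null will count only for the flank. Any gene with a convincing effect at either site goes on the shortlist.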